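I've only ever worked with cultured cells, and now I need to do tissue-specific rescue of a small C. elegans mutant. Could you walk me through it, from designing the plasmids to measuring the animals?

You'll express the wild-type cDNA in one tissue at a time and ask which restores length. Injected plasmids form arrays that only some progeny inherit, so non-carrier siblings are your built-in control. Allow two to three months.

- Clone each promoter ahead of the cDNA, followed by SL2::GFP and the unc-54 3′ UTR. Use elt-3 for hypodermis, myo-2 for pharynx, ges-1 for intestine, myo-3 for body muscle and rab-3 for neurons, with the native promoter as a positive control. The hypodermal collagen promoters dpy-7 and rol-6 can fail to restore length when driving a Smad. This varies between labs and may not apply to your gene, so if you use either, check a negative result with elt-3.
- Inject young adult gonads with 10 ng/µl construct (about 2 for myo-2), a red marker and carrier DNA to 100 ng/µl. Injection takes weeks to learn, so ask a worm lab or company.
- Single fluorescent progeny and keep three independent transmitting lines per construct. Check where GFP appears, and freeze stocks.
- Grow them on OP50 at 20°C, picking fluorescent animals each generation. Avoid starvation, which alters size.
- Pick L4s, recognizable by a pale vulval crescent, and image 24 hours later in 10 mM levamisole on 2% agarose pads.
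- Trace midlines blind in Fiji for 30 carriers, 30 siblings and wild type, on three days.

Rescue across independent lines shows that expression in that tissue is sufficient. If only the native promoter rescues well, combine tissues before excluding any, since a hypodermal construct that fails alone can still add to pharyngeal rescue. If the native promoter fails too, try genomic DNA or another dose.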